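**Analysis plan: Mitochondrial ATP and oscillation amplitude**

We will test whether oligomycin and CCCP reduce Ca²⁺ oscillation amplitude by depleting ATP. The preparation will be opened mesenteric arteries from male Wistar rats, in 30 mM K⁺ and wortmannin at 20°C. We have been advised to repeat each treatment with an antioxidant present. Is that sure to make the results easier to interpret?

Without those groups, we would credit ATP loss with inhibition that oligomycin produces at least partly through reactive oxygen species (ROS). So yes, the comparison helps: in this preparation MitoTEMPO lessens oligomycin's effect and does not change CCCP's. Rescue in our hands is not guaranteed, because results differ between labs, and we will therefore test it directly.

Segments from each rat will receive vehicle, oligomycin (1 µM) or CCCP (1 µM), with or without MitoTEMPO (10 µM). Amplitude will be expressed relative to baseline at matched times. Runs will count only if oscillations persist in the vehicle and MitoTEMPO-only segments.

The primary contrast will be MitoTEMPO's effect with each inhibitor minus its effect with vehicle, using the rat as the unit. We will quantify total ROS as well as superoxide, which alone can miss the rise.

Relieved inhibition will not be classed as ATP dependence. Absent relief will prompt a check that ROS were controlled. For any residual inhibition, we will measure ATP before assigning a cause.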